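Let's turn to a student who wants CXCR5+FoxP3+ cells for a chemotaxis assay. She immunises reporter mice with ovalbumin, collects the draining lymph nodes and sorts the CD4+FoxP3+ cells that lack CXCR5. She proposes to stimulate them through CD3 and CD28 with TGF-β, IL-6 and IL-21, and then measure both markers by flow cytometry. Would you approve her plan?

You should. Remember when IL-6 and IL-21 cause trouble: they erode FoxP3 that was induced in a dish. If she were starting with naive cells, we would give her just TGF-β with IFN-γ and IL-4 blockade for 3.5 days, leaving IL-2 alone. But look at what she sorted. Her cells were already Tregs inside an immunised mouse, and such cells hold on to FoxP3 while gaining CXCR5 in this mixture. So she can stimulate them with all three cytokines as proposed, confirm FoxP3 by intracellular staining and run her migration assay.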